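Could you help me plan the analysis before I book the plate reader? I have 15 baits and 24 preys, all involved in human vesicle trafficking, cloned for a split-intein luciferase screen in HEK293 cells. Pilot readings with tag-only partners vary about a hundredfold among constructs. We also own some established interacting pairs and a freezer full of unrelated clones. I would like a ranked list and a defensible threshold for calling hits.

Your most important decision is to give plate space to pairs you expect not to bind. They reveal how background depends on expression.

Raw light favors abundant proteins, and the tempting remedy is to divide by the product of the tag-only readings. However, background can rise much more gently than that product. Division then pushes well-expressed interactors down and lifts dim non-interactors, leaving you little better off.

1. Design about 80 presumed negatives, plus extras to hold back for checking. Your trafficking proteins may bind one another, so pair them with unrelated clones. Cover the candidates' whole range of tag-only products.
2. In a single experiment, measure the signal S for candidates, negatives and established pairs, along with the tag-only signal of every bait, B, and prey, P.
3. Fit log10 S = α + β·log10(B × P) to the calibration negatives only. Estimate both coefficients from this run. Candidates stay out because their real interactions could be absorbed into the line.
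4. Give every pair the score log10 S − α − β·log10(B × P), and sort downward. Zero is expected background, and one is ten times that.
5. Set the threshold at the negatives' 95th percentile, accepting that roughly one non-binder in twenty will pass.
6. Plot the negatives' scores against log10(B × P), looking for a narrow, flat band with no bend. The fitted negatives have zero slope by construction, so inspect the held-back ones too. Flag candidates beyond the calibrated range.
7. Use the established pairs and held-back negatives to compare raw, divided and fitted scores by ROC area and sensitivity at high specificity. Evidence for this correction comes from a single setup, so this check matters. With β near one, division will do about as well.

Finally, a strict threshold may miss around half of real interactions. Low scores do not rule out binding, and other tag orientations may recover some.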